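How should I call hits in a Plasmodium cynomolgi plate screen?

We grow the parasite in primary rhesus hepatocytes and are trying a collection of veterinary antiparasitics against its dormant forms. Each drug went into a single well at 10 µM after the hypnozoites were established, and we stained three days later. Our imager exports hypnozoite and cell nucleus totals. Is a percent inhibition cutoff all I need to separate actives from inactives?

A cutoff works only where the hepatocytes are healthy. You need a third category, unresolved, for the other wells.

Your imager counts damaged parasites until they disappear. In P. vivax cultures, that removal often fails at host-toxic doses, perhaps because it relies on processes such as autophagy. Inhibition then rises with dose, peaks and drops, so a selective drug can score near zero at 10 µM. The mechanism is unproven and the observations come from one platform, so verify the pattern in your rhesus cells.

Begin by comparing each well's nuclei with vehicle. **Any drug causing around 20% loss or more gets another test at lower doses, even if its hypnozoite count has not moved.** Tenfold and hundredfold dilutions make an economical first pass. Expect mostly nonselective drugs, as the recovery rate is unknown.

For healthy wells, compute 100 × (vehicle − drug)/(vehicle − positive control) and keep those above roughly 75%. Try for 40–50 hypnozoites in each vehicle well. Nigericin at 200 nM is a suitable vivax control, but validate it in your species. Monensin varies between hepatocyte lots.

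Next, titrate everything you kept or recovered, using about twelve threefold steps down from 50 µM in duplicate. Measure nuclei throughout, since neither the original well nor HepG2 data reliably predicts toxicity. Record the dose that removes 20% of nuclei, or a bound if you never bracket it.

Plot all points, but fit the sigmoid without those where toxicity and rebound occur together. They would distort both potency and maximum effect. An upturn in healthy wells calls for checking solubility, dispensing and segmentation.

Call a hit only when inhibition repeats without nuclei loss. Mild injury can also lower counts nonspecifically, and a threefold EC50 ratio does not settle selectivity. If you suspect slow clearance, as with tafenoquine, add a readout around days 12–20.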